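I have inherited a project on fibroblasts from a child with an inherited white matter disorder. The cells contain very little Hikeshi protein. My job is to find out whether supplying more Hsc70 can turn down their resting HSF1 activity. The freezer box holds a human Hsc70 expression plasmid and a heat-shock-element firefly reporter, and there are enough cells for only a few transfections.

With its carrier scarce, extra Hsc70 will probably miss nuclear HSF1 and accumulate around cytoplasmic luciferase. It might preserve that fragile enzyme, giving me more light and a false verdict against repression. I will therefore attach a classical nuclear localization signal to bypass Hikeshi, titrate that version against untargeted and export-tagged ones, and stain for location. Restoring Hikeshi gives me a second rescue. The brightening is known from just one knockout cell type, so I must check it here. I will claim repression only if DNAJB1 and HSPA1A transcripts drop with the luminescence.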